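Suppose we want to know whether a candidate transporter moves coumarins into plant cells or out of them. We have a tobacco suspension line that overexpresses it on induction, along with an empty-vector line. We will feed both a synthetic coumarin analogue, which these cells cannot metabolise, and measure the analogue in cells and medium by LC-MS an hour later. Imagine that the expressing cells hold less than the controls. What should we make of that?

Before reading direction from a cellular level, ask whether the molecule you measure represents everything the cells have kept. Sometimes it doesn't. Tobacco BY-2 cells fed fraxetin attach sugars to over half of it within an hour. When they overexpress the exporter NtPDR3, that glycoside store is about fivefold smaller, yet free fraxetin inside can rise. Anyone following only the free compound would call the exporter an importer, so in that system you must count the conjugates too.

Now look at our substrate. The cells cannot metabolise it. No conjugate can hide it, and none can release it later. The parent inside is the whole retained pool, and the ordinary measurement will do.

Here is how you run it. Bring both lines to the same cell density and give them the same induction treatment. Add the analogue, with 20 µM for 60 minutes as a starting point. Filter, and freeze the cells and the medium immediately. Extract the cells in acidified methanol, then quantify the analogue in both fractions against its own standard.

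Convert the concentrations to moles, calling the amount in the cells C and the amount in the medium M. Retention is C/(C + M). Also work out recovery, which is (C + M) divided by the amount you added. Why bother? If you lose more material while handling one line, that loss can pass for transport.

Suppose recovery is comparable, the expressing cells retain less, and the balance turns up in their medium. Export is then your best bet, and independent evidence such as a vesicle assay could confirm it. So measure the parent as planned, spend no time on glycosides, and read the lower retention as likely export.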